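MOPC315 myeloma can grow more slowly in mice given anti-CD4, an antibody meant to remove helper T cells. The probable reason is that the tumor also displays CD4, so an effect on the cancer gets read as evidence about immunity.

Consider, too, the histone mark H3K4me1, used to recognize enhancer-binding proteins. Low levels also surround repressed promoters, and some proteins there get falsely listed as enhancer binders. Both inferences overlook another owner of the label, which brings me to your proposal.

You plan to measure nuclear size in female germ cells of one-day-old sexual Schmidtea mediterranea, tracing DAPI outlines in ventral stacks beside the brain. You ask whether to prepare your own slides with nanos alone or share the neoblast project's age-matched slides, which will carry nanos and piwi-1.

Your own slides would admit cells on one credential, and whatever shares it gets averaged in. With nanos in place of CD4 or the histone mark, the overlooked owners are other cells near the brain. Your "germline" average would mostly describe them.

About 60% of anteroventral nanos-positive cells lack piwi-1 and are probably somatic. They enlarge the apparent female population roughly 2.5-fold, though the male one is unaffected.

Please share the slides, and resist swapping in klf4l, which would give you only about 56% of the female cells. Work through individual sections, since projections can superimpose a neighboring neoblast, and trace only nuclei surrounded by both nanos and piwi-1.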